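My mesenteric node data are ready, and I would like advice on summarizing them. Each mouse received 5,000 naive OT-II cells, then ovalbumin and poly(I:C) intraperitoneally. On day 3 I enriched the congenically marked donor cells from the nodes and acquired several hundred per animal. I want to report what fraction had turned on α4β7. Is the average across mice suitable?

Yes, it is. Early α4β7 percentages need extra care when mice receive 50,000 to 200,000 OT-II cells, because those transfers push the day 3 fraction upward. Your mice received 5,000, which is already the low dose against which that inflation is judged, so you need no correction or additional group.

Gate live, single donor CD4 cells and set the α4β7 boundary with a fluorescence-minus-one control. Divide positive events by all donor events for each mouse. Plot the individual values with their mean and confidence interval, stating the dose and day.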